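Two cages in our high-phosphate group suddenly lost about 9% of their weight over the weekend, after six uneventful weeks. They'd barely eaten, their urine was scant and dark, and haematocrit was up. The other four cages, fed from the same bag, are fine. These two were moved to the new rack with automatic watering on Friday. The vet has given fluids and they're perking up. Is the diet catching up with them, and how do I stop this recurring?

This is almost certainly dehydration from the rack move. Scant, dark urine, raised haematocrit and recovery with fluids all fit, and thirsty rodents stop eating. Diet injury should not strike only the two moved cages, although phosphate salts can raise water needs and make an interruption hit harder.

Either water wasn't reaching them, because of an air lock, stuck valve, disconnected line or poorly docked cage, or they didn't know how to use the valves. Press each valve at the positions they occupied. No flow means plumbing, while good flow points to unfamiliarity or a valve that is stiff or out of reach. Have any other cages on that rack checked today.

Give them bottles now, with water gel and their own diet moistened on the floor, and weigh daily until they regain baseline, usually within a few days. I'd keep all groups on bottles for the rest of the study. If you must switch, move them early in the week, flush and test every valve, leave a droplet on the tip and withdraw bottles gradually with daily weighing.

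If weight lags, ask the vet to check urea, creatinine and phosphate, since dehydration during phosphate loading can injure kidneys. Record the episode, delay sampling for at least a week and check whether your final results hold without these cages.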